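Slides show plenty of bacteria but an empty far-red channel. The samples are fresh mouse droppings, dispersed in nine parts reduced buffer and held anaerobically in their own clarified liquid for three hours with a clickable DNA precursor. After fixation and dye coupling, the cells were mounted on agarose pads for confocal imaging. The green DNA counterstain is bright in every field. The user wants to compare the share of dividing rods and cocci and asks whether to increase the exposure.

The likeliest cause is the incubation medium. Bacteria incorporate essentially no EdU in diluted fecal supernatant, probably because it does not support replication. A microscope depends on that incorporation just as a sorter does, so longer exposures or more fields will not recover a signal. Extra buffer is unlikely to help either.

To fix this, repeat with fresh feces and mix the supernatant 1:1 with autoclaved, reduced BHI containing hemin. Dilute washed cells 1:10 into it and incubate anaerobically with 20 µM EdU at 37°C for three hours. Expect labeling near that of pure broth, but verify this, because the recipe rests on limited work with healthy mice.

Prepare supernatant-only, pure-broth and no-EdU tubes in parallel, and click them all. If only pure broth labels, the chemistry works and the medium needs more broth. If broth is also dark, check the reagents, oxygen exposure and imaging settings.

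Score positives as a fraction of green cells and subtract the no-EdU fraction. Report the outcome as replication potential in the mixture, remembering that some growing bacteria stay unlabeled.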